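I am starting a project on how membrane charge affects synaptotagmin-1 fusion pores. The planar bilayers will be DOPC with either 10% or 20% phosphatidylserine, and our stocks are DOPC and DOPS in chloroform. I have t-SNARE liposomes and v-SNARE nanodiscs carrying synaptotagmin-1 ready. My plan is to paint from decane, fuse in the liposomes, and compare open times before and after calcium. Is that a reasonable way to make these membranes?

Yes, conventional painting suits this experiment. It becomes unreliable when a required lipid will not dissolve in decane, as happens with saturated DPPS. That lipid has to be dried over the aperture from an aqueous suspension, with decane added last. Your phosphatidylserine is unsaturated DOPS, and both it and DOPC dissolve in decane, so you can go ahead as planned.

1. Combine the chloroform stocks at 90:10 and 80:20 by moles. The mass of each lipid is total concentration × final volume × mole fraction × molecular weight. For 100 µL at 30 mM, the 80:20 mixture takes 1.89 mg of DOPC and 0.49 mg of DOPS, while the 90:10 mixture takes 2.12 mg and 0.24 mg.
2. Evaporate the chloroform under nitrogen, remove the remainder under vacuum, and dissolve each film in 100 µL of decane. The solution should be clear.
3. Coat the aperture rim with a little of that solution and let it dry.
4. Mount the cup. Use 25 mM HEPES at pH 7.4 on both sides, with 10 mM KCl in trans and 100 mM KCl in cis.
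5. Brush the lipid solution across the aperture and follow the capacitance as the film thins.
6. Add t-SNARE liposomes to cis, allow them to fuse, and exchange that buffer to remove the excess.
7. Once the baseline is quiet, add nanodiscs and record before and after bringing free calcium to 0.5 mM. If several pores open together, use less t-SNARE next time.

Keep the preparation, protein batches and holding voltage the same for both compositions, so that differences can be attributed to DOPS content. Alternate the compositions across recording days, and count independent membranes as your replicates, since many openings from one pore do not show how much preparations vary.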